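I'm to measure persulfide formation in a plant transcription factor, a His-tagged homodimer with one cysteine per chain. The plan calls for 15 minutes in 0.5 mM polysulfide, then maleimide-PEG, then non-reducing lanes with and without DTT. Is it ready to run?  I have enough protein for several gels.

Everything I'd see would have passed through a detection reaction, and those can generate species of their own. PCR does so when strands from two splice forms pair up, giving bands that resemble additional transcripts.

Here the manufactured band could be PEGylated monomer. In single-cysteine repressor variants, polysulfide can produce a fully covalent dimer that reads as monomer with DTT-removable PEG, probably because labeling breaks a sulfur bridge. For my protein that's only a suspicion, but I could be counting crosslinks as persulfides.

The shift would support added sulfur while leaving the starting form unknown. I'll withhold a treated aliquot from labeling and run it alongside, unreduced and unboiled. Monomer there would support the persulfide reading. Dimer that disappears on labeling would point to a cleaved bridge.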